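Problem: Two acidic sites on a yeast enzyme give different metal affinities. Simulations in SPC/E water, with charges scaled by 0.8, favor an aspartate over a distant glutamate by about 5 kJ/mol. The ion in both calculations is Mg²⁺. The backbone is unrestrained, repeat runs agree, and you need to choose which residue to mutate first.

Choose the aspartate, subject to the ordinary checks. A common factor of 0.8 becomes misleading when magnesium is compared with calcium, because it can weaken calcium binding and invent a preference of about 3 kJ/mol. Both of your calculations use magnesium, which that factor describes acceptably, so there is no second ion to calibrate.

Keep your charges. Convert both results to the same standard state, subtract them, and confirm that the ranking survives a modest change in the bound-state cutoff. Then make the mutant and measure its binding.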